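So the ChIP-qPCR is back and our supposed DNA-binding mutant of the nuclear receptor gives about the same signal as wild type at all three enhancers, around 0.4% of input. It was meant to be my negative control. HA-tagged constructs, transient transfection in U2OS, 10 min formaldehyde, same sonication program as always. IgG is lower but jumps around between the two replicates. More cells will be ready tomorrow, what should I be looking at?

First find out whether 0.4% is real enrichment, since with erratic IgG both signals could be background. Run your leftover DNA today with primers for two unbound regions.

- If those also give about 0.4%, it's background. Preclear the chromatin, include high-salt and LiCl washes, and check that fragments are 200 to 500 bp.
- If only the enhancers are enriched, overexpression may be masking the defect. Compare expression by HA western and try five to ten times less plasmid.
- If enrichment persists at low expression, the mutant may be tethered by other factors or still bind DNA. Test it by EMSA or on a simple response element reporter.

Tomorrow, make anti-HA ChIP from empty vector cells your negative control, and include a known direct target, with and without ligand if applicable.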